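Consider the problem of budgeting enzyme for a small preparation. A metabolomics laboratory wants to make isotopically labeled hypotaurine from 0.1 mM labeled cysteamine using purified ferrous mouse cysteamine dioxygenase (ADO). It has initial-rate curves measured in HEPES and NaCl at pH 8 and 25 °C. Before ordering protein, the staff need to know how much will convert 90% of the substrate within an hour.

The solvent must be chosen before the enzyme requirement is calculated. Constants from plain buffer would lead to an order several times larger than necessary, because 55% glycerol increases kcat/KM about sevenfold. Glycerol seems to favor productive, two-point attachment of cysteamine to the iron. Dilute glycerol has little effect, and sucrose, PEG-200 and serum albumin are inhibitory.

Well below KM, the ferrous enzyme needed to convert a fraction f in time t is [E] = −ln(1 − f)/((kcat/KM)t). A round planning value of 500 M⁻¹s⁻¹ in 55% glycerol gives about 1.3 µM for f = 0.9 and t = 3,600 s. Plain buffer requires roughly 9 µM.

The reaction should therefore contain 55% glycerol by volume, including any from the enzyme stock, with 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C. Gentle aeration offsets slower oxygen transfer.

Because supporting evidence is sparse and the product gain may be nearer fivefold, base the final order on pilots at 0, 40 and 55%. Include enzyme-free controls, and quantify hypotaurine in diluted samples against calibrants of matching glycerol content.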